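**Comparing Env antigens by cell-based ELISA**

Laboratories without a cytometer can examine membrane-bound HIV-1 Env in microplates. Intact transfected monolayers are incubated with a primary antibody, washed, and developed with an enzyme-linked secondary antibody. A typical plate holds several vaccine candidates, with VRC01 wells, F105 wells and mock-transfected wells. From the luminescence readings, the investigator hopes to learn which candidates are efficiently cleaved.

An abundant, cleaved Env can bind barely detectable amounts of VRC01 on cells, even though VRC01 neutralizes the corresponding pseudovirus. Glycan shielding of the CD4 binding site can therefore make a VRC01/F105 ratio misleading on any reader. Add 2G12 and PGT121 wells to gauge expression away from that site. Subtract mock luminescence, then calculate PGT151/marker and F105/marker individually, doing likewise for b6 and 39F. Against cleaved and uncleaved references sharing that marker, favor candidates high for PGT151 and low for the others. Evidence across isolates is limited, so confirm by blotting surface Env.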